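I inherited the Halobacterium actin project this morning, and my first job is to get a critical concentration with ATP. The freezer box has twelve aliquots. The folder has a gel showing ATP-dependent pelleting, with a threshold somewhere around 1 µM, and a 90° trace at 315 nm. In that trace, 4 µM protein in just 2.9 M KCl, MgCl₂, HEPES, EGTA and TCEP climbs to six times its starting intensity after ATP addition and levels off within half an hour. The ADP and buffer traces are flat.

I should run an ordinary scattering titration in the existing buffer. Some haloarchaeal actins may pellet in molar salt without giving any optical signal, and that is when a crowder such as PEG 8000 is worth adding. Mine already gives a sixfold, ATP-dependent rise with nothing extra. PEG would only risk shifting the threshold and crystallizing the KCl.

I'll confirm the stock concentration, by BCA if there is no tryptophan, and make about ten dilutions from 0.1 to 4 µM, with four below 1 µM. Each gets 3 mM MgATP at 37 °C, and I'll carry ADP and protein-free tubes along. The dilute samples will probably assemble more slowly than the one in the folder, so I'll allow a few hours and reread some before trusting the endpoints.

Then I'll subtract buffer and fit I = b + m·max(0, C − Cc) against total protein C, letting baseline, slope and Cc vary. I'll report the breakpoint as the apparent critical concentration, next to the estimate from the gel.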